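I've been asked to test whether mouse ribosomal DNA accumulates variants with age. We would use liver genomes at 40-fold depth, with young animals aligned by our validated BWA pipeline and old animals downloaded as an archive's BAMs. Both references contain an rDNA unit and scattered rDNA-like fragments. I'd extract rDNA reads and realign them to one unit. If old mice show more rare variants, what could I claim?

The two groups would be filtered separately before meeting in a common assay. An assay sees only what its filter passes, so a difference between filters can masquerade as a difference between subjects.

If the archive's mapping draws more fragment-derived reads into rDNA, their mismatches would resemble mutations of old age. If it diverts genuine reads, it could conceal mutations. Human LPA repeats suffer such errors, but for rDNA this remains a suspicion.

I couldn't yet claim ageing, because realignment to one unit retains the original division of reads, even if the archive also lists BWA. I'll group its complete BAMs by read name, convert to paired FASTQ, and remap everything to the whole genome with our validated version, options and reference. After fresh extraction, a real excess should persist.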